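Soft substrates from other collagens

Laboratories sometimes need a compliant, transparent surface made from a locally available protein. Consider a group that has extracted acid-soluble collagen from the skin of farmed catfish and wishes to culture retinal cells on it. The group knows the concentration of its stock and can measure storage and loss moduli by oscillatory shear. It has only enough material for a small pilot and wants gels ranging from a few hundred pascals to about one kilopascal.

A sensible starting point is the direct crosslinking used for 0.3 wt% tilapia collagen. With NHS:EDC fixed at a molar ratio of 0.1, that material stiffens steadily from roughly 150 to 1,500 Pa between 22 and 100 mM EDC, then levels off. A conventional screen spends scarce protein poorly, because ratios of 0.5–1 disturb linearity and doses of 10 mM or less fail to give stable gels.

The pilot should therefore use 22, 50 and 100 mM EDC, each with one tenth as much NHS, at constant NaCl and 0.3 wt% collagen. The chilled reagents are mixed into pH 3 stock without neutralization, which would favor light-scattering fibrils. Gels set overnight at 25 °C, receive six PBS washes lasting 40 minutes each, and are measured at 37 °C after 24 hours.

The tilapia moduli are not established for catfish. Because fish collagens differ in thermal stability, first confirm that the stock tolerates the setting temperature. Then verify that storage modulus exceeds loss modulus, and choose working doses by interpolating between adjacent pilot measurements.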